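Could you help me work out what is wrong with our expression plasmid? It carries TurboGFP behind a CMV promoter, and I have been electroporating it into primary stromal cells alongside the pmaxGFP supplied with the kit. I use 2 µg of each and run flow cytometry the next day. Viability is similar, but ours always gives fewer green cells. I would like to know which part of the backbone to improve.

Your two plasmids encode different GFPs. Replacing pmaxGFP's aggregating reporter with its nonaggregating relative TurboGFP can by itself lower brightness and percent positive, because dim expressers disappear into autofluorescence. Your backbone may be fine. The evidence is limited, so measure the effect in your cells.

1. Move your TurboGFP insert, including its translation start context, into the control backbone in place of the original reporter. This step matters most.
2. Electroporate equimolar amounts of your plasmid (A), the new construct (B), and pmaxGFP (C). Set the gate using cells given a nonfluorescent plasmid.
3. Repeat on separate days, calculating ratios within each day for both percent positive and intensity.
4. Read A/B as the vector effect and B/C as the reporter effect. Your present comparison, A/C, multiplies the two together.

If A matches B and both trail C, the insert explains the gap. If A trails B, test the promoter and intron first. Before blaming delivery, measure uptake separately, for example by plasmid qPCR on isolated nuclei.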